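A parasitologist who sees an unbroken sheet of host cells after a week of drug treatment naturally assumes that the parasites are dead. Live Toxoplasma should have eaten holes in it. But some mutants survive atovaquone while growing so slowly that the holes take about twelve days to show. That week was chosen for vigorous parasites, and any test timed for the front-runners can miss the stragglers entirely.

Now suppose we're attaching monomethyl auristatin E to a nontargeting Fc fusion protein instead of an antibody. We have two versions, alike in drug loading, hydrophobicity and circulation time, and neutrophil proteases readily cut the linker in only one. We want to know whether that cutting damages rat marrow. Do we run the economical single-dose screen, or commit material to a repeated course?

Think of an unremarkable first-week blood count as that unbroken sheet, and of cleavage injury as the parasite you can't yet see. With antibody conjugates, prompt marrow damage appears to go with hydrophobicity, while the harm from cleavage probably mounts over weeks. Our versions are equally hydrophobic, so the cheap screen could tell us, wrongly, that cutting doesn't matter.

For a new carrier, that's a suspicion to be tested. And notice that parasites multiply on their own, whereas this injury probably needs further doses to grow.

So commit the material. Find a dose that rats tolerate repeatedly, because the antibody's 10 mg/kg may not transfer. Give it on days 1, 8, 15 and 22, and include a vehicle group. Count neutrophils and reticulocytes on day 8, when the versions should look similar, but rest your answer on days 22 and 29, with marrow sections at the end.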